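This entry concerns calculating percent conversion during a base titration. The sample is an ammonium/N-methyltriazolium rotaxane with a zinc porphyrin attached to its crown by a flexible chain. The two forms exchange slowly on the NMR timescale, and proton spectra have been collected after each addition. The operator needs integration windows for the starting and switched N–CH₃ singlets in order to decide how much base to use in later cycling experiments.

The customary choice is a product window upfield of the starting methyl, as for plain crowns, but here it can miss the product and report no conversion. The dication probably folds its porphyrin against the free triazolium. Shuttling disrupts that shielding contact, so the methyl moves downfield.

Search about 0.6 ppm downfield of the starting singlet, and center the window on the peak that actually grows. Confirm that it grows together with the other product signals. Relative to the starting form, these lie near +1.5 ppm for triazolium C–H, +0.7 ppm for the adjoining CH₂, and −1.2 ppm for the CH₂ groups bordering the ammonium.

Using fully relaxed spectra, calculate percent conversion as 100 × I(switched)/[I(switched) + I(starting)], where I is the methyl integral. Choose the smallest base dose that completes conversion.

Treat 0.6 ppm only as a search guide, since few compounds support it and the fold is largely inferred from modeling. If doubt remains, titrate a porphyrin-free analogue, which should show the normal upfield change.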